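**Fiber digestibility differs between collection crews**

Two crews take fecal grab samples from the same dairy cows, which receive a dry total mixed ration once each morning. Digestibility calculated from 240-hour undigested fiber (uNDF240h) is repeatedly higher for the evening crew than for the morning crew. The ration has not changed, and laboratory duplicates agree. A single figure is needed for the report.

**Likely cause:** The crews are catching opposite ends of a daily cycle. Fecal uNDF240h tends to be lowest within four hours of feeding and near its peak at 12 hours. A marker-rich sample raises the result of this dry matter calculation:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]

Rerunning assays or adding cows at the same hour will leave the gap in place.

**Remedy:** Convert collection times to hours since feed delivery. If the crews sampled at about 12 and 24 hours, average their results by cow. Otherwise, resample for three days using that pair, or once daily at about 8 hours. Where resampling is impossible, report early values as probably low and 12-hour values as probably near the maximum. Apply no fixed correction.

**Verification:** Support for these hours is limited. Compare several cows with their own equal-dry-weight composites, taken every 2–3 hours around the clock, and shift the schedule if the differences keep one sign. Map the daily curve first for silage diets, other feeding schedules, crowded bunks, or early lactation.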